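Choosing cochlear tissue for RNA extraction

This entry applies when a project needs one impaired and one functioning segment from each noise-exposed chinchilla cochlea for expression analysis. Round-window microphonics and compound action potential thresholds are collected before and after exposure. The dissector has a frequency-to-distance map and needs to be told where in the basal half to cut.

Locate the injury with a probe tone and a suppressor at 2.1 times its frequency, and cut according to the suppressor frequency.

1. Sweep the pair before and after exposure, using separate speakers at 30 dB SPL for the probe and 55 for the suppressor. Single tones pool too much cochlea to guide dissection.

2. Calculate the residual as the complex probe-frequency amplitude without the suppressor minus that with it. Expect about 8 dB below the unsuppressed response. A suppressor beside the probe leaves roughly 18 dB below, because currents at the probe's peak mostly cancel.

3. Discard points whose baseline is under 6 dB above noise, taken as half the difference between repeats. They cannot reliably show a loss.

4. Convert the suppressor frequency with the greatest loss to distance, since the suppressor selects the cells. A dip with a 2.4-kHz probe implicates the 5-kHz place. Using the probe frequency would put the cut an octave too far apically.

5. Take comparison tissue where residuals held steady. Confirm both sites against threshold shifts, because validation is limited and does not cover apical injury.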